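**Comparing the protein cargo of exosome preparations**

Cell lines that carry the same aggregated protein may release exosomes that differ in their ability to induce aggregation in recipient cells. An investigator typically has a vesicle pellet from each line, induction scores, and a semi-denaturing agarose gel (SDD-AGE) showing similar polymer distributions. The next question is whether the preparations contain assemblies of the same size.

Cross-link the intact exosomes before they meet any detergent. SDD-AGE preserves only SDS-resistant assemblies and separates small ones poorly, so matching lanes can conceal very different oligomer contents. Filter traps add a further bias toward large aggregates.

1. Prepare exosomes from each line and from cells expressing only the soluble protein. Resuspend them in PBS, since amine buffers such as Tris consume the cross-linker.
2. Equalize the target protein, whose share of total vesicle protein can vary severalfold. Blot untreated aliquots to confirm loading, and probe for a vesicle marker.
3. Add 5 µL of fresh 0.015% glutaraldehyde to 10 µL of vesicles, giving 0.005%. Incubate for 15 minutes at 37°C.
4. Quench with 1 µL of 1 M Tris-HCl, pH 8.
5. Denature in SDS sample buffer, separate on a 4–12% Bis-Tris gel, wet-transfer to PVDF, and immunoblot. Retain the top of the gel, which holds large multimers.
6. Divide each apparent band mass by the apparent monomer mass to estimate subunit number. Across independent preparations, compare the fractions of lane signal in monomer, discrete oligomers, and larger material.

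The soluble-only exosomes are essential to interpretation. They can smear after cross-linking, possibly because their cargo is tightly packed, even though the corresponding cross-linked lysate stays monomeric. Run both, and never accept a smear alone as evidence of aggregation.

Also cross-link donor lysates, using 10 µg of total protein, remembering that lysates can agree when vesicles differ. Sonicate one vesicle aliquot before cross-linking, because bands that persist are unlikely to reflect mere confinement. For a new protein, titrate glutaraldehyde to reveal oligomers while keeping the soluble lysate monomeric.

The result is comparative. Incomplete linking understates size, binding partners shift bands, and long SDS-resistant polymers still require SDD-AGE. Evidence that small oligomers seed better is thin, so count particles before attributing activity to size.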